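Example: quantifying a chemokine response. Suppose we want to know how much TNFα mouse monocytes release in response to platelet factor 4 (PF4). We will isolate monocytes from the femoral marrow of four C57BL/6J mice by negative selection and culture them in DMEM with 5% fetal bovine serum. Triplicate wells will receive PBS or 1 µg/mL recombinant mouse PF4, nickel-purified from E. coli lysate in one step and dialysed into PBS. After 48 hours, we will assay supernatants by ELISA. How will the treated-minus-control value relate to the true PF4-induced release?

Let's imagine that the PBS wells are quiet, the triplicates agree and all four mice respond, yet our answer is wrong. Working backwards, we need something that enters only with the PF4. The obvious candidate is E. coli lipopolysaccharide, a potent inducer of monocyte TNFα that the PBS control never sees.

Would it survive purification? A single nickel step commonly leaves substantial endotoxin, and dialysis does little because lipopolysaccharide forms large aggregates. PF4 makes this worse, since it is a heparin-binding protein whose positive surface also binds the phosphate groups of lipid A. We should expect the two to travel together.

Now we can compare amounts. As a rough estimate, such a preparation might carry 1–100 endotoxin units per microgram, giving about 0.1–10 ng/mL of lipopolysaccharide in our wells. Mouse monocytes begin responding at roughly 0.01–1 ng/mL, and the serum supplies lipopolysaccharide-binding protein and soluble CD14 to help them. Contamination could therefore account for much or all of the signal. Meanwhile, 1 µg/mL PF4 is only about 30 nM as tetramer, a modest dose for a protein whose monocyte effects often need several micrograms per millilitre. PF4 may also alter the response to endotoxin, so we cannot simply subtract a matched endotoxin dose.

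The treated-minus-control value will most likely overestimate true PF4-induced release, possibly greatly, and could be clearly positive even if PF4 alone induces nothing. We should use mammalian-expressed or thoroughly endotoxin-depleted PF4, aiming below about 0.01 endotoxin units per millilitre in the well, and verify that with a spike-recovery control because PF4 can mask endotoxin. A protease-digested preparation, which should lose genuine PF4 activity, and a comparison with TLR4-deficient monocytes would help confirm the source. Until then, we are measuring the response to the whole preparation.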